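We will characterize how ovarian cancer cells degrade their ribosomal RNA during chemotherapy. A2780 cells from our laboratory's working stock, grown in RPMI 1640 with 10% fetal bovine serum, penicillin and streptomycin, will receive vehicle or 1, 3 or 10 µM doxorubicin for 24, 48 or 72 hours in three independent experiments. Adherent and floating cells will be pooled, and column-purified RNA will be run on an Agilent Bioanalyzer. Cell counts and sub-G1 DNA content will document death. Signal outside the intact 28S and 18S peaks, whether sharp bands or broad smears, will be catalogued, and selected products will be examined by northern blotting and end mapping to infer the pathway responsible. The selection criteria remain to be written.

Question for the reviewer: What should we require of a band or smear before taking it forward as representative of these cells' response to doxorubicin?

The obvious criterion is that a product should increase with dose and time, but that could discard the most informative ones. Cleavage intermediates appear and are then destroyed. At 10 µM, doxorubicin may also suppress transcription enough to change how cells die, and by 72 hours much of the RNA may come from long-dead cells. A band that peaks at 3 µM or 48 hours is therefore credible, while a smear confined to the harshest condition says little about the initiating pathway.

Pooling floating and adherent cells already guards against losing the dying population. General extraction damage should show in the vehicle samples, and three experiments should expose sporadic handling faults.

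Those repeats, however, all draw on one working stock, and no mycoplasma test is mentioned. Penicillin and streptomycin do not reliably control mycoplasma, and infected cultures can look normal. Its 16S and 23S RNAs can appear as extra bands near the human peaks. More seriously, its nucleases could attack human rRNA as drug-treated cells lose their membrane integrity, or infection could alter the death pathway itself. The resulting fragments could be reproducible, absent from vehicle controls and correlated with sub-G1 content. They would also hybridize to human probes and have mappable ends, so the planned follow-up could assign them to a pathway that uninfected A2780 cells never use. I cannot say that this stock is infected, but I am confident that the design would not reliably reveal it.

I would take forward a band or smear that exceeds its time-matched vehicle control, as a fraction of total RNA signal, at the same dose and time in all three experiments, provided it arises in cultures shown to be free of mycoplasma. Test by PCR before treatment and at the end of the series, and restart from a clean vial if either is positive. Neither sharpness nor a steady rise with exposure should be required.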